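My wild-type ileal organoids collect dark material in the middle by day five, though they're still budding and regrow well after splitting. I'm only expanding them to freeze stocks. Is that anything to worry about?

No, that's normal. The dark material is dead cells and mucus shed into the lumen. In the gut these would be carried away, but an organoid is closed, so they build up and are usually obvious by day five. Continued budding and good regrowth tell you that the stem cells are healthy, so carry on expanding, splitting about 1:3 to 1:4 every five to seven days, before the centres get very dense and burst.

For stocks that recover well:

- Freeze two or three days after a split, while the organoids are small, growing quickly and carrying little debris.
- Break them into crypt-sized fragments, which survive better than single cells. Wash in cold medium and spin at about 200 g for three to five minutes, leaving much of the debris in the supernatant.
- Put a few hundred fragments, roughly two well-filled domes, into each vial in 0.5 to 1 mL of cold freezing medium containing 10% DMSO.
- Cool overnight at -80 °C in a controlled-rate container, then move the vials to liquid nitrogen.

Thaw one test vial after a week or so, before you let the live culture go. Adding 10 µM Y-27632 for the first two or three days helps recovery, and you should see budding again within about a week.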